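An ingredient that is useful early in a procedure can suppress the readout if it is still there at the end. In rapid Nanopore sequencing, DNA arrives in the buffer used to elute it. One such buffer reportedly inhibits library preparation, possibly because it contains sodium azide, so a larger portion of extract can give a worse library.

Likewise, the thimerosal that preserves a vaccine stays with it during an antibody test of potency. It lowers the signal, possibly by damaging the antibody or the plate's coating, while a preservative-free standard escapes. Both assays behave differently with real samples than with clean ones.

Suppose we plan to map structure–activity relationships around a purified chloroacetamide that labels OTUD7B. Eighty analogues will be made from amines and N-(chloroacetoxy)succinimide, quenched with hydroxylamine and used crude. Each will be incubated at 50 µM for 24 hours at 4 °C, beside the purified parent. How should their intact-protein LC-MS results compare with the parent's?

Only the analogues bring their preparation with them. The parent is the clean standard, and hydroxylamine is the lingering ingredient, though its mechanism may differ from the others. It causes loss of OTUD7B signal, probably through destabilisation. Expect a clear parent spectrum beside poor analogue spectra, wrongly suggesting that no change helps. Matching the reference, as vaccine testers do, would only spoil the parent's spectrum too.

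1. Test each protein under assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, comparing absolute signal. Never substitute a homologue, since OTUD7A tolerates the quench.
2. Omit hydroxylamine if it depresses signal, provided the unquenched blank leaves mostly unmodified protein. If background is heavy, try less ester or purify.
3. Include reagent-only wells.
4. Accept single adducts that exceed the parent's labelling, and reject multiple labelling.
5. Retest hits as purified compounds.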